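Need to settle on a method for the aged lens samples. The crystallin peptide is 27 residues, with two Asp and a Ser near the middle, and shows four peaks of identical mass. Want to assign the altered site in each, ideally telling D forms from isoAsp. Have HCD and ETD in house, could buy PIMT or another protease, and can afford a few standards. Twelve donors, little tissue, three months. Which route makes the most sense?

I'd use targeted LC-MS/MS with ETD, backed by Asp-N digestion and a few synthetic standards. ETD locates isoAsp but does not directly establish chirality, so you need the enzyme and retention matches for that. My first guess is L-Asp, L-isoAsp, D-Asp and D-isoAsp at one susceptible site, although four peaks could also involve both Asp residues or D-Ser.

Spend the first month on pooled digest or spare lens material. Separate the peaks on C18 at about 0.2% acetonitrile per minute, and run ETD on the highest abundant charge state with gentle supplemental activation. Look for the c+57 and z−57 ions at each Asp. They can be weak, so their absence only counts if an isoAsp standard shows them.

Next, collect the peaks and digest each with Asp-N at roughly 1:50, alongside an all-L control. It cuts before L-Asp, while isoAsp and D-Asp resist, so a missed cleavage points to the altered site. Resistance without isoAsp ions suggests D-Asp. A neighbouring D-Ser can also slow cleavage, so treat this as provisional.

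Order the all-L peptide and one isoAsp version now, then the remaining isomers once you know the site, allowing about a month for synthesis. Confirm each assignment by co-injection. If both Asp sites behave normally, order the D-Ser version. PIMT is worth adding if L-isoAsp and D-isoAsp remain ambiguous, because it methylates the former but not the latter, though it also acts weakly on D-Asp. If peaks overlap, try a phenyl column or shorter proteolytic fragments.

HCD intensity ratios are useful supporting evidence, but unreliable for locating the site alone. A central D-residue may raise the relative intensity of doubly charged y ions from cleavage just C-terminal to it, narrowing the site to about three residues. This may not hold for your sequence, so check it on a D standard first, comparing precursor charges because a lower one can fragment well yet miss the site.

Keep the final month for the twelve donors, using retention and ETD on each, and reserve half of every sample. Long, warm, alkaline digestions can create isoAsp, so keep them to about four hours near pH 7 and carry the all-L standard through the whole preparation to measure that background.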